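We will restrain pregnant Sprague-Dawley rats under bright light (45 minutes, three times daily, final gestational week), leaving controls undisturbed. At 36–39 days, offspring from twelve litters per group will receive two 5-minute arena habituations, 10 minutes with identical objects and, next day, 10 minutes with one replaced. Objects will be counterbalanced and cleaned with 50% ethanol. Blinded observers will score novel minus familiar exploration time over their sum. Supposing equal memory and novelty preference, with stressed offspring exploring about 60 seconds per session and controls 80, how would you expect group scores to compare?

Let's start with what the score responds to, which is how a rat divides its exploration between two objects. If both groups give the novel object, say, 65% of their time, controls split 80 seconds into 52 and 28, and stressed offspring split 60 into 39 and 21. The raw differences are 24 and 18 seconds, but dividing by the totals gives 0.30 for both. Without recognition, and with objects counterbalanced, we would expect about zero at either level of activity.

Could lower exploration still imitate forgetting? It could if anxious or inactive rats barely sampled the objects, leaving too little exposure to learn them and a test score resting on one or two visits. That becomes a serious concern at totals of a few seconds up to roughly 10–20 seconds. Our stressed animals have 60, which is ample, and we have already supposed that their memory is equal. Their scores may be slightly noisier, but that does not pull the mean down. Anxiety could also make them avoid the new object, but equal novelty preference excludes that here.

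We might also wonder about incidental contacts being scored as exploration and diluting the ratio. Even five such seconds per object in each group would give roughly 0.26 against 0.25 with these totals, a negligible difference.

So we expect about the same discrimination index in both groups, above zero if they remember the familiar object. The 25% reduction in exploration should be reported separately, and would not itself produce an apparent memory deficit.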